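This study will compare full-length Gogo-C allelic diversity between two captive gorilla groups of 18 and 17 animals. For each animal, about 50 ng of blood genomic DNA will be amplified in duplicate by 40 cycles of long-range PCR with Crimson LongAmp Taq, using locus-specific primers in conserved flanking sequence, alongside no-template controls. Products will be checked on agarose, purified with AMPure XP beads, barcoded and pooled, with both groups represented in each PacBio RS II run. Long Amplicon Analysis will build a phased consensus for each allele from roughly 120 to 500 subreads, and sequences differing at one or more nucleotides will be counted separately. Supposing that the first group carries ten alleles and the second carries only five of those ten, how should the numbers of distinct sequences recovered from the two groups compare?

Following an allele from blood to final count, there are two ways to go wrong: it could generate extra sequences, or it could disappear.

Your 50 ng of DNA holds roughly 15,000 haploid genomes, so each allele in a heterozygote starts from thousands of templates. Forty cycles with a Taq-based blend will leave errors in many product molecules, which sounds worrying when one nucleotide defines a new sequence. However, you are counting consensus sequences. Even a first-cycle error affects only a tiny fraction of that allele's products, whereas it would need to reach a substantial share to be phased separately. Scattered PCR errors and most sequencing errors are outvoted at 120 to 500 subreads. Long homopolymers can leave an occasional length discrepancy, so inspect any variant supported only by such an indel.

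In late cycles, incomplete products can also prime on the other allele and form chimeras. Their breakpoints vary, so each is usually a minor species, and Long Amplicon Analysis filters for chimeras. A survivor would usually show up as a weakly supported third sequence combining that animal's two alleles. This is unlikely to add several convincing alleles to either group.

Loss could occur through a primer mismatch or preferential amplification, but your primers sit in conserved sequence, and the depth tolerates moderate imbalance. Alleles of one locus are similar enough in length that bead purification and loading should hardly separate them. An allele would also have to be missed in every carrier to vanish from a group's total, and both groups share each run.

You should therefore recover about ten distinct sequences from the first group and five from the second, with those five identical to sequences in the first. That is a twofold difference, with ten alleles overall and five found only in the first group.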